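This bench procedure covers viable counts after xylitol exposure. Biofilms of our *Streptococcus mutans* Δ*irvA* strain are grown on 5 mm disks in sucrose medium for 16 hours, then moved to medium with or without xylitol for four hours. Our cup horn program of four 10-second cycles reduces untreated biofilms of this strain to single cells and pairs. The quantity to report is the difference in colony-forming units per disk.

1. Keep the existing program. Xylitol can make biofilms resist sonication, which calls for calibrating on treated samples, but that response requires *irvA*. This strain lacks the gene and disperses normally after xylitol.
2. Give every disk four cycles in ice-cold buffered saline, so that handling is equal and heating is limited.
3. Dilute and plate promptly, so that counts reflect viability at harvest.
4. Multiply colonies by the dilution factor and by suspension volume over plated volume. Compare groups directly, because treatment-induced aggregates are not expected here.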